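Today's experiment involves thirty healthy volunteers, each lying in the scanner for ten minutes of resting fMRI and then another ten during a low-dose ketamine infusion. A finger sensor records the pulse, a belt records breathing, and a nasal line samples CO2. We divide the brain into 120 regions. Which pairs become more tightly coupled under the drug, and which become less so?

Two regions correlate whenever they share a fluctuation, whether neurons or artefacts produced it. Ketamine alters circulation and can alter movement, so the artefacts change just when the brain does. Your sensors capture much of the global noise, but spatially structured noise slips past them. Spatial independent component analysis, or ICA, targets that remainder while missing global noise. You need both.

How much does this matter? With tissue or physiological regression you can see mainly increases, and with ICA, mainly decreases, in the very same scans.

So first, decompose each run with ICA. Let a classifier such as FIX flag noise, then examine maps, time courses and spectra yourself, on and off drug.

Second, build a single regression containing those noise time courses, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2. Give data and regressors the same 0.01 Hz high-pass filter. That is your primary analysis.

Third, run three alternatives, all retaining motion: recordings alone, white matter and cerebrospinal fluid alone, and ICA alone.

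Fourth, ask whether simply having more regressors made the difference. Scramble the Fourier phases of every ICA and physiological regressor until its correlation with the original is under 0.1 in magnitude. Add these to the tissue model. If increases still dominate, count does not explain a reversal. If you get the ICA pattern, suspect indiscriminate signal loss.

Fifth, test atanh(r_drug) − atanh(r_baseline) across volunteers in each pipeline, controlling the false discovery rate. Count increases, decreases and overlap. Cross-check with network dual regression, which tends to be steadier.

Finally, label agreements robust and everything else pipeline-dependent. Favour ICA when drug-related noise is large or unknown. That is a judgement, since we lack ground truth and ICA can overclean, so look at how far the physiology actually shifted. Even simultaneous EEG may not decide it. Report BOLD connectivity changes, and name the clean-up.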